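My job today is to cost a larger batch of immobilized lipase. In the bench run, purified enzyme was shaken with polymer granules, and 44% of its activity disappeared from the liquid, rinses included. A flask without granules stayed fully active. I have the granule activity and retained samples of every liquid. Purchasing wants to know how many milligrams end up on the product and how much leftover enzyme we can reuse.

I should measure protein before costing anything. Shaking with granules can inactivate dissolved lipase despite that stable flask, so binding might be only half the apparent figure. Only measurement will tell for this system.

I will blank with granule-shaken buffer, check for precipitate, and subtract protein in the supernatant and rinses from protein offered. That gives bound milligrams. Yield is bound over offered, and effectiveness is granule activity/(bound milligrams × starting U/mg). If the leftover's U/mg has fallen beyond replicate error, I must value it by its remaining units.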